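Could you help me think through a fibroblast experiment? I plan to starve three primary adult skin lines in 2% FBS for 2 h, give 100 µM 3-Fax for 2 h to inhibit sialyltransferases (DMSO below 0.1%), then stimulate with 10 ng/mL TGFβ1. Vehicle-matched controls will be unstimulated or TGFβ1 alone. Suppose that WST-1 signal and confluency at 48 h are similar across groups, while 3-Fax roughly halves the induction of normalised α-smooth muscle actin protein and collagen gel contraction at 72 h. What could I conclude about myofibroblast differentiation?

You could conclude that 3-Fax partially inhibits TGFβ1-driven myofibroblast differentiation in these lines, roughly halving both marker induction and the contractile response. This supports a contribution from sialylation.

Cell killing is an unlikely explanation. Toxicity sufficient to halve those responses should have shown in WST-1 signal or confluency by 48 h. Although your endpoints come a day later, α-smooth muscle actin is normalised, so simply having fewer cells would not halve it. The DMSO is low and matched across groups. Reduced gel contraction then provides functional agreement with the protein result, indicating that the fibroblasts remain viable but acquire a weaker myofibroblast phenotype.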